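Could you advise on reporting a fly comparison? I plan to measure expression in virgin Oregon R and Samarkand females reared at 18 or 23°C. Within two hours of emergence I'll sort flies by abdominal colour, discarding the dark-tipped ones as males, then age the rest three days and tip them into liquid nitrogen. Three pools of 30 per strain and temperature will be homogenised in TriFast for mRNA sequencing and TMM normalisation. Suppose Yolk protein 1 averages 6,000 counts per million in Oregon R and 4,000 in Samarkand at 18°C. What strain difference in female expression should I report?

I get a 1.5-fold difference from the counts, but that describes females only if the pools are female. Freezing and TriFast should preserve and extract RNA similarly in both strains, so I keep returning to the sorting. Within two hours of emergence, flies are still pale, and the male's dark abdominal tip has not fully developed. Discarding dark-tipped flies will therefore leave many males behind. Pigmentation also varies with strain and temperature, and cool-reared females are darker, so I cannot assume the errors will match across groups.

Would that be enough to matter? Yolk protein 1 is essentially female-specific, so males dilute it. One or two males in 30 would cost only a few percent, whereas falling from 6,000 to 4,000 requires roughly a third of the messenger RNA to be male, if the other pools are clean. Males yield less RNA, but this sort could leave pools approaching half male, so dilution could explain much of the gap. TMM cannot unmix the sexes. Retained males can also mate during the three days, changing egg production and expression in the supposed virgins, so removing them just before freezing would not rescue the design.

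I would not report 1.5-fold as a female strain difference, because these pools will probably contain both sexes and some mated females, leaving the true difference unknown. I would sort under a microscope by genitalia and male foreleg sex combs, then check the holding vials for larvae later. For any existing libraries, I would examine roX1, roX2 and accessory gland transcripts, and recollect if they reveal males.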